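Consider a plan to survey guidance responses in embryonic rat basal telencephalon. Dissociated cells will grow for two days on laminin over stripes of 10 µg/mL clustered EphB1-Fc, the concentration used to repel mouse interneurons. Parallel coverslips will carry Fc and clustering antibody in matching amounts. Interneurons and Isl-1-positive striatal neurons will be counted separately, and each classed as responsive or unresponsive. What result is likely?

The tag or antibody might itself steer cells, but the parallel coverslips would expose that.

Less conspicuous is the use of one borrowed strength to deliver a yes-or-no verdict on new targets. Systems differ in how much they need before anything shows, and those that fall short look wholly negative. In flow cytometry, a stain that detects the protein LRRK2 in human cells can miss it in normal mouse cells, probably because it is scarcer there.

Here the coating was chosen for repulsion, and the target at risk is any population that stops on it. If rat cells behave like mouse cells, interneurons will avoid the stripes, while striatal neurons spread evenly and are wrongly classed as unresponsive. This remains a suspicion for the rat.

In the mouse, a repellent dose of EphB1-Fc is too low to reveal striatal stopping, and fivefold more produces accumulation. The survey should therefore include 50 µg/mL preclustered with 80 µg/mL anti-human IgG, as well as 10 µg/mL with 30 µg/mL. Give the added dose its own matched Fc control. If underdosing is concealing a response, striatal density should rise on the stronger stripes while staying even on controls. Classify the populations only after scoring both doses.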